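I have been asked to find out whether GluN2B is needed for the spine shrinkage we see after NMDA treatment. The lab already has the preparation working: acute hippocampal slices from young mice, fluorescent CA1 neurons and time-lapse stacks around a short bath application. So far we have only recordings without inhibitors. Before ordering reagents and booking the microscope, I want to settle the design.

My first thought is Ro 25-6981, but what must the drug interrupt? Shrinkage needs agonist binding and the GluN2B tail, and it proceeds without ion flow. Ro acts allosterically at the amino-terminal domain, so I could halve the current, see normal shrinkage and wrongly dismiss GluN2B. Ifenprodil shares that site. I need competition at the glutamate site, so I will order conantokin-G.

I will give slices 2 µM peptide or vehicle for 40 minutes before recording and keep it present throughout. Following about 15 spines on several dendritic segments, I will take stacks every 4 minutes through a 30-minute baseline, apply 20 µM NMDA for 3 minutes and continue for an hour.

For volume, I will subtract background from integrated spine fluorescence, correct for overall brightness changes and divide by the baseline mean. Controls should lose only about a seventh, so I must exclude runs whose fitted baseline drifts more than 7%. I will compare groups at 50–60 minutes with mice as replicates, starting with eight or nine per group and adjusting for pilot variance. I expect the peptide to prevent most of the loss.

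If it does not, I will check its activity on field potentials in 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin, looking for roughly two-thirds inhibition. D-APV should prevent shrinkage and MK-801 should spare it. If MK-801 blocks it, our preparation probably needs ion flow, and Ro may be useful after all.

I cannot substitute synaptic depression for imaging, since GluN2A inhibition reduces depression while sparing shrinkage. The peptide also inhibits mixed GluN2A/GluN2B receptors and its selectivity is incompletely known, so I would like genetic confirmation. Outside bath-treated acute CA1 slices at about 25–35 days, I must verify these settings.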